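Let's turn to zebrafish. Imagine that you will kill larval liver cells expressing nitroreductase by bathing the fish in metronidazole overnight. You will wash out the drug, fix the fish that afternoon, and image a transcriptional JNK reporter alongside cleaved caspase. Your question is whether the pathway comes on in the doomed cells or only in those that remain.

That design gives you one snapshot, and flies show why it may mislead. In wing discs, a long hid pulse plus recovery puts the JNK reporter mainly in survivors. A short pulse shows little at first, but labels dying cells as well after recovery. We don't know that this carries over to drug-treated fish, so test it: add a shorter bath and vary the recovery. If different cells light up, run a time course and report each schedule. If not, keep the overnight bath and confine your claim to the times you sampled.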